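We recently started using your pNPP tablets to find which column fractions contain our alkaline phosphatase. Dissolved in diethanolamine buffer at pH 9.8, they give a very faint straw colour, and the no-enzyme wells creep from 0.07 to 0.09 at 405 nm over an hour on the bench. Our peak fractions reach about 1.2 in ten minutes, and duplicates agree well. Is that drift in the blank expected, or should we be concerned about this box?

That drift is expected, and nothing you describe suggests a problem with the box. pNPP hydrolyses slowly on its own in alkaline solution, and a trace of free p-nitrophenol gives fresh substrate a faint straw colour. A starting blank of 0.07, which includes the absorbance of the plate itself, is normal.

Your blank rises by 0.02 in an hour, or about 0.003 during a ten-minute assay. Against a peak of 1.2, that is roughly 0.3% of the signal, so it will have no effect on which fractions you pick.

A few habits will keep the assay working this well:

- Make up the solution on the day and keep it in foil or an amber tube, since light and warmth raise the background.
- Store the tablets as labelled, and let the pack reach room temperature before opening to avoid condensation.
- Include blanks containing your column buffer on each plate, and subtract the value read at the same time as the samples.
- Pour out what you need and keep used tips out of the stock, because a trace of a peak fraction will turn the whole lot yellow.

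It would only be worth investigating if freshly dissolved substrate were distinctly yellow, or the blank began climbing by tenths within an hour. In that case, try a new tablet in fresh buffer and a clean tube, and send us the lot number if it persists.

For now, go ahead and pool your active fractions. If you also want to calculate recovery or specific activity, dilute the strongest ones five- to tenfold and read every minute, so that you are comparing linear rates.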